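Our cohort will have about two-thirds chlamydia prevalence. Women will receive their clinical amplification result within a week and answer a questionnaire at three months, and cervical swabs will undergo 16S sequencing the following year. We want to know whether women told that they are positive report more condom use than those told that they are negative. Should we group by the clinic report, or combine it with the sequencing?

Relying on one test where infection is so widespread often misplaces people, since even rare misses add up in a small negative group. Some of your negative women may well have chlamydial reads, and most of those could be real infections. If you were comparing infected with uninfected women, you would confirm them on separate specimens and reclassify.

Your exposure, however, is what each woman was told. Someone with a missed infection still heard "negative", and will have answered the questionnaire long before her swab is sequenced. Moving her would put an error into a variable that was correct. Group by the clinic report.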